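What survives a tidying step can misrepresent the whole, because losses are seldom random.

In overnight cultures of mouse gut, the fingerlike villi drop off into the liquid. They may contain all the detectable response to a treatment, so someone who analyses only the remaining tissue can wrongly decide that nothing happened.

On seedling roots grown in liquid, some Bacillus strains build thick, clumpy films. Rinsing tears away much of this growth, and subsequent counts underrate them against dispersed strains. Both procedures preferentially discard something that bears on the answer.

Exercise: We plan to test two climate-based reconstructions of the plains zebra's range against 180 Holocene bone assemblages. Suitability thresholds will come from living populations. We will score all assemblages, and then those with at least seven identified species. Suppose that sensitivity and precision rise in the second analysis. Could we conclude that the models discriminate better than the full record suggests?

Solution: The seven-species rule is our rinse, and sparse assemblages are the lost villi or clumps. If they lie mostly where zebra are predicted absent, removing them deletes missed presences, raising sensitivity (the share of presences recovered). It also deletes correct absences, lowering specificity (the share of absences recovered). Precision can rise merely because presences make up more of the sample.

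The conclusion therefore doesn't follow. Richness filtering can improve those two scores while overall discrimination, measured by AUC, falls. This pattern comes from one antelope and is only a suspicion for zebra. Check it by comparing the shares of poor and rich assemblages predicted suitable, separately for presences and absences. Higher shares at rich sites in both classes would confirm the trade. Then step the minimum from one to seven, reporting prevalence, to learn whether the same reconstruction wins throughout.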